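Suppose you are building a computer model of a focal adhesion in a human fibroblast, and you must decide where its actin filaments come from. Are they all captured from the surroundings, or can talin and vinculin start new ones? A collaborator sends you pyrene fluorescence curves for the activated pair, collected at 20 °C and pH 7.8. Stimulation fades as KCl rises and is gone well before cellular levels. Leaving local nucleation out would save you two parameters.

Before you delete that term, ask what solution those curves describe. Your fibroblast is seventeen degrees warmer and considerably less alkaline. Salt screens the electrostatic contacts involved in binding, but warmth and lower pH encourage actin assembly, perhaps by supplying more nuclei for the complex to stabilize. A pair that looks silent on the bench can therefore be strongly active in warm, neutral buffer. Build in that false zero, and your model will attribute every filament to capture because you gave it no alternative.

So request curves at 37 °C, pH 7.0 and 100 mM KCl, with the pH adjusted warm. Ask for the same batch at 25 mM KCl under the original conditions, to verify its activity. Divide each maximum slope by its own actin-only control.

If stimulation returns, have them confirm new filaments by TIRF microscopy, approach 150 mM KCl, and add profilin, which sharply reduces this nucleation. Our knowledge comes from permanently activated mutants and stops at 100 mM, so you need those checks before choosing a rate.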